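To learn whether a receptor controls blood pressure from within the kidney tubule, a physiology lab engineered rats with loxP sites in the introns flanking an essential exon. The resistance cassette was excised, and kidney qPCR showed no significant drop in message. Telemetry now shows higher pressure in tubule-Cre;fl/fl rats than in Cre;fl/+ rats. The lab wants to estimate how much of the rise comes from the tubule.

The usual estimate subtracts the Cre;fl/+ mean from the Cre;fl/fl mean, but this charges the tubule with any harm the insertions do elsewhere.

Assume one good copy suffices and effects add. Let B be baseline pressure, C the driver effect, H the effect of two unrecombined alleles, and D the effect of deletion. Then:

- Wild type = B.
- Cre;fl/+ = B + C.
- Cre-negative fl/fl = B + H.
- Cre;fl/fl = B + C + H + D.

The usual subtraction yields H + D. H could be the whole rise, because even a cassette-free intronic insertion can leave message measurable while almost eliminating receptor. Record all four groups at matched ages and calculate:

D = (Cre;fl/fl − Cre-negative fl/fl) − (Cre;fl/+ − wild type).

Also stain their kidneys with a receptor-specific antibody. Normal protein and pressure in Cre-negative homozygotes let you assign the rise to the recombined lineage. If both H and D contribute, report D on a hypomorphic background. If H explains everything, the rats are constitutive hypomorphs, and the responsible organ remains unknown.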